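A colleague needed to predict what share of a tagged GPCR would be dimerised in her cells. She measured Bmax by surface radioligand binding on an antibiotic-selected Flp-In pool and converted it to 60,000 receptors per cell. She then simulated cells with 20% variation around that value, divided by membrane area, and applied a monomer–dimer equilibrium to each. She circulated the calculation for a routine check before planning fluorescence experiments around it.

The equilibrium calculation is reasonable, but the 20% spread has no support. Neither a single integration site nor drug resistance makes a pool behave like a clone. Depending on the receptor, expression may be even or may extend from undetectable to very high. Dimerisation depends on density, so concentrating the same receptors in fewer cells would raise the dimer share above her prediction.

She should stain chilled live cells through an extracellular tag and run flow cytometry against parental cells. She can then scale the background-corrected intensities to average 60,000, solve the equilibrium cell by cell, and weight each dimer fraction by that cell's receptor count. The simulation must preserve the negatives and especially the bright tail.

Meanwhile, she should rerun it with negative fractions f of 0, 0.25 and 0.5, giving expressers a lognormal distribution with mean 60,000/(1 − f) and coefficients of variation from 0.35 to 1.5. These values only probe sensitivity, as no typical spread is established. Her original version stands if staining reveals a single, comparably tight positive peak.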